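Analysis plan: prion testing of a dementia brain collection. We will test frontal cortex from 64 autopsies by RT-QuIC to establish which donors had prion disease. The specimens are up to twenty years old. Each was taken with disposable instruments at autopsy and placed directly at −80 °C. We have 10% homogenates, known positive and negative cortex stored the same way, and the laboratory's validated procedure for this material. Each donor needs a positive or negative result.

Samples will be tested and called under the existing procedure.

We considered whether this archive needs its own calling rules. That need arises with formalin-fixed, paraffin-embedded brain, whose weak seeding activity invites concentrated loading. Once dewaxed, such tissue amplifies at 10⁻² to 10⁻³, but negatives may react too, and a microtome can carry prions between blocks. It requires new blades for both trimming and sampling, followed by selection of one dilution against many matched negatives.

Our specimens went straight into the freezer. They were never fixed, dewaxed or sectioned, and the laboratory's validation already covers them. We will therefore proceed as follows.

1. We will dilute each homogenate as validated, since concentrated frozen brain inhibits amplification.
2. Every plate will carry the usual replicates and the frozen positive and negative controls.
3. We will accept plates whose controls pass, then apply the established threshold and repeat rule.
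4. We will report one call per donor, with the number of reactive wells.

No additional titration or new threshold is planned.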